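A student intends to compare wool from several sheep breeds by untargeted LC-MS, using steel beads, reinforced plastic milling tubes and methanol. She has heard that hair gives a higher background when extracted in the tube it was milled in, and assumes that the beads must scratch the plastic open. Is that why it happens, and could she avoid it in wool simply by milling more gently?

The effect in hair is real: methanol extraction in the milling tube gives more contamination than extraction after a dry transfer. The higher blanks can cause overlapping metabolites to be discarded during filtering. Scratching is a likely explanation, but it has not been proved. The plastic might leach even when intact, or the beads might carry residue, and gentler milling would not remove either source. Transferring helps under all three explanations, because neither the milling tube nor the beads meet the extraction solvent.

Whether wool behaves the same way has not been established, but the precaution costs little and fleece is plentiful, so the student should use it. She should dry the washed wool to constant mass, mill it dry, and pour the powder without beads into a clean, tared tube. Nothing should be scraped or rinsed across. She should weigh the powder before adding methanol, and take blanks through milling, mock transfer and extraction to reveal any remaining background. After filtering against these blanks, she should divide each intensity by the transferred mass and compare the breeds on that basis.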